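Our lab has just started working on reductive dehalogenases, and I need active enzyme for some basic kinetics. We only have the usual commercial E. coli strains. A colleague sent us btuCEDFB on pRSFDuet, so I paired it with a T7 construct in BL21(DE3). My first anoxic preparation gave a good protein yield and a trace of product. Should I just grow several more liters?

Switch to DH5α with your gene under trc before scaling up. Extra liters may only multiply inactive protein, whereas DH5α can give substantially higher activity with just its native B12 import.

Cotransform your colleague's plasmid too. It looks useless without T7 polymerase, but this high-copy helper can approximately double both cobalt occupancy and activity in DH5α.

These benefits may not extend to every dehalogenase. Check yours in small cultures, holding plasmids constant between hosts and including the helper's empty vector. Scale up whichever gives the most product per amount of cells.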